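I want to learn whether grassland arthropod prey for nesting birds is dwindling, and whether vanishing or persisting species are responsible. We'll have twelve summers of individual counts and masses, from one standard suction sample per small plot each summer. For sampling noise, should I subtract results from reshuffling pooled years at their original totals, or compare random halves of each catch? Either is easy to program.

The options differ in whether the "no change" reference is allowed to know about the change. If it is, some of the signal gets labelled as error and discarded. Original totals carry exactly the information you care about, namely how much prey there is. Were every species to fall by a quarter, the shuffles would fall by a quarter too, and you would report a steady food supply.

Take the second option, because two halves of one catch cannot have a decline between them. From N individuals, pick k at random for A, with k drawn from a Poisson distribution of mean N/2, and leave the rest in B. Redraw if either is empty. Partition biomass into lost, gained and shared species in both directions, and enter these results at lag zero.

Keep those halves for the between-year comparisons, A against A and B against B. Whole catches miss fewer species and wouldn't be comparable with the controls. Regress each component on lag, with random effects for plot, starting year and comparison year, and report prey biomass per half-sample.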